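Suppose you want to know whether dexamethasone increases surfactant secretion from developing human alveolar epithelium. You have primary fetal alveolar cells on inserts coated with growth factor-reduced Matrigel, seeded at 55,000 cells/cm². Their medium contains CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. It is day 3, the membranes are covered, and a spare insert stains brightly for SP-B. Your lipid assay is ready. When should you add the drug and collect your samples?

In these cultures, most type II cells appear after the monolayer closes, and more appear if it stays submerged. A type I-like sheet comes first, and the type II cells gather on top of it. So if you go to air today and dose next week, you will be testing secretion in a culture short of secretory cells. A weak response could then reflect your preparation as much as your drug.

Don't let that SP-B stain reassure you. At this stage almost every cell carries surfactant proteins together with type I markers. You need HTII-280 to pick out type II cells, and HTI-56 for type I.

First, and most importantly, keep liquid above and below the cells until day 14, renewing your present medium every two or three days. Expect something like one cell in ten to be type II.

Second, follow spare submerged inserts on days 3, 7, 14, and 21. Divide HTII-280+ cells by total nuclei and multiply by 100. Count per area too, because a percentage can climb simply through loss of other cells. The plateau tells you when this lot is ready.

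Third, take off the apical medium on day 14, or at day 7 if time is tight. Air maintains the population you have built while junctions and surfactant production mature. Give it one to two weeks.

Fourth, apply drug or vehicle to matched inserts within that final window, days 21–28 on the full schedule. Collect apical washes over equal intervals and measure phosphatidylcholine. A homogenate tells you what the cells contain, so it cannot establish secretion.

Finally, carry some early-lifted and never-lifted inserts to the same age, and compare their counts, junctions, and lipid. These timings have a narrow evidence base, and those controls will show you what the wait buys with your cells.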